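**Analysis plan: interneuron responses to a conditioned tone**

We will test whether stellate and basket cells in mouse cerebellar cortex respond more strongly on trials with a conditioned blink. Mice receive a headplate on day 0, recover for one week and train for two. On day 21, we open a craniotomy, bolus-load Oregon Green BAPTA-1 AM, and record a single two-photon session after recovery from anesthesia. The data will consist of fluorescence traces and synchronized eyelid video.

The day-21 recording will proceed as planned. Scheduling backward from an early deadline is necessary when local AAV-hSyn-D3cpv expression damages these interneurons within about one to two weeks. Here the indicator is a dye applied on the recording day, so the cells carry no viral indicator during training.

We will allow about an hour for loading, correct motion, and calculate ΔF/F against the pre-tone baseline. Tone responses will be compared between blink and no-blink trials using a mixed model, with cells nested within mice. Trials with uncorrectable movement will be excluded.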